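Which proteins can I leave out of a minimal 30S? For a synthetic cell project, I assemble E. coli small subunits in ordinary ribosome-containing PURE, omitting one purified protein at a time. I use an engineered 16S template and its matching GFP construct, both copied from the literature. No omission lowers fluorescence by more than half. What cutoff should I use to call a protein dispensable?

Your fluorescence adds together GFP from new subunits and any GFP from native ribosomes. Since unmodified subunits are weak, slight native translation can make an essential protein look optional. No cutoff fixes that.

First, give native ribosomes alone your reporter and, separately, one with a normal Shine–Dalgarno (SD) sequence. The output ratio is your leak. It is inconsistent across labs, anywhere from undetectable to about 10%, so you need your own value. Also measure discrimination: engineered-subunit output divided by native output on your reporter.

If it leaks, you could complement both the standard strong SD and the 16S anti-SD, keeping antiparallel pairing and start-codon spacing. Supply purified bS1 and remeasure. This can improve discrimination and lower leak to background, roughly 2%. These subunits also read other messages, which is acceptable because you only need native ribosomes to ignore GFP.

Repeat the omissions with scarce native 30S (0.03 µM) and 0.3 µM 50S. Once the no-16S control gives background, score each as (omission − control)/(complete − control). Interpret bS1 separately, since the complemented pair itself depends on it.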